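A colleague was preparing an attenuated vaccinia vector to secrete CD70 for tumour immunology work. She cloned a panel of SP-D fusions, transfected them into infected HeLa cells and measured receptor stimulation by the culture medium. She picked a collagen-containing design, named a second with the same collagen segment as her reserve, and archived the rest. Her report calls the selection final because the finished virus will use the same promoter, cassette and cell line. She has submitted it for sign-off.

An expression cassette can yield very different amounts of protein from a transfected plasmid and from a poxvirus genome, even in identical cells. SP-D fusions with collagen can look best in the first setting and be scarce in the second. The report's justification therefore falls short, and its reserve shares the favourite's possible weakness.

The essential revision is to replace that reserve with the strongest collagen-free design and construct both viruses now. If the panel lacks one, she should screen versions keeping the N-terminal peptide and coiled coil, with and without a flexible linker before CD70.

Sign-off should await repeated, parallel infections of HeLa cells using titred, sequence-confirmed stocks at one multiplicity and harvest time. She should rank the media by the dilution factor needed to reach a fixed, unsaturated response, running her earlier samples for comparison. A reducing immunoblot against a shared epitope will expose any shortage of protein. The more active recombinant should proceed if its replication matches the empty vector's.

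Her favourite may still prevail, because support for this reversal comes from only one fusion partner.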